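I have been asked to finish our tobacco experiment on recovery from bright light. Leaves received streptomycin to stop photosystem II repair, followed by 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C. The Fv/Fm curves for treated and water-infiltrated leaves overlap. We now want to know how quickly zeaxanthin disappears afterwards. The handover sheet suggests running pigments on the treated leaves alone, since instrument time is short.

The leaves chosen for pigments are the ones containing streptomycin. That drug can slow epoxidation without changing Fv/Fm, even though zeaxanthin epoxidase (ZEP) is nuclear-encoded. Used alone, they could make normal recovery look too slow. Above all, I need pigment time courses from both treatments.

1. I will infiltrate dark-adapted leaves for one hour with water or 3 mM streptomycin and repeat the exposure. Recovery will be at 10–20 µmol photons m⁻² s⁻¹, because ZEP needs light to be fully active.

2. I will sample before exposure, at its end, and through four hours of recovery. Each piece gets five minutes of darkness and an Fv/Fm reading before I freeze it for HPLC.

3. From zeaxanthin, antheraxanthin and violaxanthin, I will calculate the de-epoxidation state, DEPS = 100 × (Z + 0.5A)/(V + A + Z). Equal peaks with a slower fall under streptomycin would indicate reduced epoxidation. The gap may be only ten percentage points, so pilot variance will set my replication.

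4. To check uptake, I will give extra leaves eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C, then follow them for 16 hours. Streptomycin should prevent Fv/Fm recovery. If it does not, I cannot trust a negative pigment result.

5. I will add the drug to thylakoids from preilluminated leaves and follow epoxidation. I expect no inhibition there, as the action seems indirect.

6. Before suggesting degradation, I will blot ZEP and the photosystem II protein D1, with PsbS and the large Rubisco subunit as stable controls. I need total leaf extracts, since about half of ZEP can be stromal. ZEP loss is known only for severe, cold stress.

Evidence for the mild-stress effect is limited, so my own water controls must decide the matter. If I find a delay, I will describe its link to blocked repair as a hypothesis.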